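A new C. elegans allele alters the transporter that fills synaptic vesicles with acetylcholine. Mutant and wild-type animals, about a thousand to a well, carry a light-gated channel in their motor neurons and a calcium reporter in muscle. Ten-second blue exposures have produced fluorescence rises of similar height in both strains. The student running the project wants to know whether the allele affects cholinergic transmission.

Muscle calcium reflects both transmitter release and muscle excitability. Poorly filled vesicles deliver less, but muscle probably compensates, so even a severe defect can peak normally. Continued stimulation presumably exhausts the usable vesicles, making the mutant fade sooner. The information therefore lies in the decline.

Illuminate for about 120 seconds, subtract the blue-light offset, and calculate N(t) = ΔF(t)/ΔF(peak) to remove overall scale. Average N over a late window, initially 90–120 seconds. A mean below wild type indicates fatigue. This index is unvalidated, so confirm it in at least three fresh, independent replicates.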